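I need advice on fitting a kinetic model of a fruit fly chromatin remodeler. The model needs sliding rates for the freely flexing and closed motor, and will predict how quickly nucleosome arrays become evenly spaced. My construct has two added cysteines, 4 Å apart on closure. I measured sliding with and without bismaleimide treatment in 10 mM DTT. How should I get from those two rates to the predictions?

Remeasure the flexible rate before fitting anything. Assume your untreated motor is already held closed by a spontaneous disulfide, which 10 mM DTT may leave intact. Otherwise, your model could receive the closed rate twice.

Run untreated, crosslinked and wild-type motors at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Look for a change specific to untreated mutant, then take both model inputs at the lowest concentration where untreated/crosslinked activity levels off after that change. Unlocking might require over 50 mM, but only one helicase supports that estimate.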